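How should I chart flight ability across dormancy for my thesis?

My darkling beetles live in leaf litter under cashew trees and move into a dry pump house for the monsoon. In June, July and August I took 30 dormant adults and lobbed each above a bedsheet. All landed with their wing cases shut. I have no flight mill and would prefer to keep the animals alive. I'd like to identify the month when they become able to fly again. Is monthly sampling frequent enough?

**Best answer**

Monthly is fine, but change the test, because they may never have lost the ability. A dormant darkling beetle can be fully capable of flight and do nothing when thrown. Your apparent recovery date might only mark when they start reacting to you again.

Your beetles went indoors to get away from rain, and that aversion can persist through dormancy. Put it to work by stranding them somewhere wet.

Lay an earthen tile in a plastic tray and fill the tray until the tile is half under water. You want a wet island with a continuous moat. Check the gap to the walls carefully, since the wetness makes them want to leave but the moat is what makes them use their wings.

Start with a practice run on dormant beetles, using one lot for the island and another for the bedsheet. Flight from either counts. Nobody has established how long to watch, so time the takeoffs and adopt a limit comfortably longer than the slowest.

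For each real sample, collect about 20 at random, place them on the island and let them choose. Note how many fly away, how many sit tight and how many end up in the water. Chart the number flying out of the number tested, every month until after arousal, without changing the time limit, water line or time of day. If your statistics assume independence, test one beetle at a time, as departures may be contagious.

Should they all stay, verify the setup with active adults once you can get them, and try something else they would flee. Real flight muscle loss occurs in some diapausing beetles, but you would have to dissect to claim it.

In your thesis, say that the technique has only descriptive support from one tropical species, measures takeoff rather than stamina, and overlooks an unknown fraction of fliers. Label June through August "no response to tossing."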